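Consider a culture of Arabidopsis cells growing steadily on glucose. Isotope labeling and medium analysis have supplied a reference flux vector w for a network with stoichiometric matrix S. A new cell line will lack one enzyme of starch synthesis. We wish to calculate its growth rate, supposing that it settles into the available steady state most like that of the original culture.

Such measurements reflect molecules being made and consumed. Reaction i makes metabolite m at rate Sₘᵢvᵢ, and the data constrain only that product. Writing the coefficients as θSₘᵢ, for positive θ, therefore forces the flux to become vᵢ/θ.

Consequently, |vᵢ − wᵢ| acquires a factor of 1/θ, and its square acquires 1/θ². Any sum of these terms carries arbitrary weights, which can determine whether the line is predicted to live.

By contrast, (θSₘᵢ)(vᵢ/θ) = Sₘᵢvᵢ. After separating reversible reactions into nonnegative directions in S and w, it follows that turnover,

tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ,

is invariant. So is the distance over all intracellular metabolites,

D = Σₘ|tₘ(v) − tₘ(w)|.

Minimizing D within the flux bounds, with Sv = 0 and the missing reaction shut, is Minimization of Metabolites Balance. The biomass flux gives growth. Since different fluxes can share turnovers, resolve ties at fixed D by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over nonzero references, where θ again cancels.

This argument establishes independence from notation. Accuracy is far less established and needs checking against measured mutant growth.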